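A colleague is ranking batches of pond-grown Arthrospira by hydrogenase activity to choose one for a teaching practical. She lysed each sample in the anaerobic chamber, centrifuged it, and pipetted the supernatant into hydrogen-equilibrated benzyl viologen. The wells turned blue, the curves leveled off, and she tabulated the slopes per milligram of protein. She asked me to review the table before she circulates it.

These slopes may understate the batches, because cleared lysate can lose activity despite careful exclusion of air. Repeat the measurement with two extra steps inside the chamber. First desalt the supernatant into oxygen-free buffer, and then bring it to 2.5 mM reduced glutathione from a new stock. Desalting lifts the rate, while the thiol helps it last, and the maximum may end up about twice as high. The gain is not established across species, so run untreated and desalted-only portions beside the fully treated portion of one batch before redoing the ranking.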